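Ten minutes in 50 µM biotin is enough for the enzyme UltraID to tag its protein neighbours in a cell line. Try that in primary human T cells and your blot may be blank, possibly because their own enzymes compete for the biotin. With more biotin and several hours, the tagging appears.

I would also like you to think about peptides selected on phage. A clone can take over the pool yet register nothing in a binding assay, probably because it binds below the assay's limit. Discard it and you may lose your best starting point. Each blank comes from a test that suits stronger performers. Now to your proposal.

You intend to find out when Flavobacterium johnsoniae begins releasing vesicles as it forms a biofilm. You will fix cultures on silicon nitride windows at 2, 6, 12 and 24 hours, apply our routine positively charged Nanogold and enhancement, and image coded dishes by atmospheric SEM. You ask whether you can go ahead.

You are borrowing conditions from an easy target to decide whether a difficult one is present, and that is how small signals get recorded as zeros. Our routine is your ten-minute pulse, and each vesicle is a weak binder, real but unregistered. The connection is one of reasoning only, but the consequence is familiar: you could date the onset too late, or find no onset at all.

Please revise the staining first. Our gold shows cells and filaments well and vesicles badly, probably because they carry too little metal. Longer labelling helps the T cells, but the known remedy here is to counterstain the membranes. After enhancement, move to the hood and use 2% osmium tetroxide with 1.5% ferricyanide for 20 minutes, 1% thiocarbohydrazide for 20, and 2% osmium for 30. Follow with 2% uranyl acetate overnight at 4 °C and 0.4% lead citrate for two minutes, washing after every reagent and treating all time points alike.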